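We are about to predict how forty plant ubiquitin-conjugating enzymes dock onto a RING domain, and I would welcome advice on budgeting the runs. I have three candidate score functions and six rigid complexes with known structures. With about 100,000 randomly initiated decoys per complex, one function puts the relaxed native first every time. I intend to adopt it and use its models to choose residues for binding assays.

Your forty predictions would inherit a choice that is still untested. That function may have deeper false funnels which random starts never reached, and neither split-run agreement nor further cluster refinement would expose them.

Budget first for replica-exchange docking of the six known complexes, with four independent low-resolution simulations each. Keep all poses below the hottest temperature with interchain scores up to +10. Under each function, refine these and the natives identically. Count a pass only where independent searches converge and the native basin is clearly deepest, then choose your function.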